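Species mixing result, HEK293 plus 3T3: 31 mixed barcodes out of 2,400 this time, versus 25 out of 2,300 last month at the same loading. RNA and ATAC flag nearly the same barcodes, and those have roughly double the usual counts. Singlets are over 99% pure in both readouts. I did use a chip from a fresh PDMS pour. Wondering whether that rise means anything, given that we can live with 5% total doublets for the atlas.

That rise is well within counting noise, and you're comfortably inside your limit. The mixed fraction went from 1.1% to 1.3%. At last month's rate you'd expect about 26 mixed barcodes out of 2,400, give or take 5, so 31 is unremarkable.

Assuming a roughly equal species mix, you see only half the doublets, since the rest are human with human or mouse with mouse. That puts your total at about 2.6%, against 2.2% last month, with a 95% interval of roughly 1.8 to 3.7% for this run. Even a 70:30 mix would only bring the estimate to 3.1%.

The doubled counts and agreement between RNA and ATAC are what ordinary doublets look like, and singlet purity above 99% shows there is little ambient contamination or barcode crosstalk. Nothing here implicates the fresh PDMS pour, so I'd use those chips at the same loading without repeating the test.

For the atlas itself, check each suspension for clumps before loading, since tissue nuclei can stick together more than those from cell lines. Keep these 31 barcodes as known positives for testing your doublet caller, as you won't have species labels to help in the real samples.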